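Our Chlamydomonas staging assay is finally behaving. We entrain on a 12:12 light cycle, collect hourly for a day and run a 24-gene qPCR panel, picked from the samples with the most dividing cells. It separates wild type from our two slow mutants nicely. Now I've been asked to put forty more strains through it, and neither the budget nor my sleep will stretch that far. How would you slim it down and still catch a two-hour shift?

I'd run six genes at six time points, two hours apart, which cuts each series from 576 reactions to 36. Fitting a curve through those points should catch a two-hour shift, provided they cover the rise and fall, where expression changes fastest.

Because your panel came from the samples with the most dividing cells, many of its genes probably report the same wave. Keep three with sharp, reproducible peaks, plus two references that are stable in your own series. Make the sixth a gene peaking several hours earlier, taken from published diurnal data if necessary, to help distinguish late division from a shift in the whole daily programme.

Start about four hours before the wild-type peak and finish six hours after it, since slow strains will tend to be late. To save your sleep, reset the incubator so that this window falls between 8 am and 6 pm, and entrain for at least three cycles. Collect dark samples under dim green light and freeze pellets for batch extraction.

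Before committing, cut your existing data down to those genes and times. Fit each series to the hourly wild-type curve, letting both timing and amplitude vary so that weak expression isn't mistaken for delay. Then shift an independent wild-type run by two hours and check that you recover it. You want a standard deviation between runs of about half an hour or less. If four points manage that, use four. If six don't, add points on the rise before adding genes.

Run about ten strains per batch at matched density, with duplicate wild-type cultures each time. Screen each once, then repeat anything shifted by over an hour in biological triplicate. Reserve full-day series for flat or oddly shaped profiles.

Fix an aliquot at every collection, too. If the fraction of dividing cells tracks qPCR timing in your two mutants, you could screen all forty by microscopy and extract RNA only from the hits.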